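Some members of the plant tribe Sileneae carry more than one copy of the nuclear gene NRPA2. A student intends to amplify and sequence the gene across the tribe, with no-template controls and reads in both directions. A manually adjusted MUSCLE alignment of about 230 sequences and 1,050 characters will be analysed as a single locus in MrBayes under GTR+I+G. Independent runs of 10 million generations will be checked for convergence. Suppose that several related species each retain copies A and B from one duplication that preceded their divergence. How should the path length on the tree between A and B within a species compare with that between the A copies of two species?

The path between two sequences runs back to their common ancestor and forward again. For A and B within one species, that ancestor lies at the duplication. For the A copies of two species, it lies at roughly their later divergence. The first path therefore spans more time.

Suppose the finished tree nevertheless placed A and B close together, with clean blanks, agreeing reads and converged runs. Working backwards, convergence shows only that the runs agree under a model in which every site shares one history. A sequence that is part A and part B violates that model, yet reads perfectly in both directions and leaves no trace in a blank. It could arise through template switching during PCR or through exchange between copies in the plant, and it might fall between the two clades or shorten their apparent separation.

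To overturn the general comparison, however, such mixing would have to affect many of the relevant sequences over much of their length, or gene conversion would have to have largely homogenised the copies. An occasional chimera is plausible among 230 sequences, but it would mainly misplace itself and weaken nearby support. Nothing given suggests wholesale exchange in species that retain distinct A and B copies. An oddly placed sequence can be checked by screening for breakpoints and comparing trees from either side.

Unequal rates are another possibility, but a rapidly evolving A copy lengthens its path to B as well as its path to other A copies. Reversal would need a marked acceleration in one species or a duplication barely older than the species split, and neither is indicated.

The path between A and B within a species should therefore be longer than that between the A copies of two species. The sequences should form separate A and B clades, each roughly repeating the species relationships, with the excess length reflecting the interval between duplication and speciation.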